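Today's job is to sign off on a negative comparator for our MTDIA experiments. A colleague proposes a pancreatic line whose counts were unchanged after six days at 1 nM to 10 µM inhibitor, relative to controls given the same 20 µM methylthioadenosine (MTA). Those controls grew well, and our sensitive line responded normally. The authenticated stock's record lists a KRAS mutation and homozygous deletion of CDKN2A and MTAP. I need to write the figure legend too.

Flat curves like this arise either when the drug has nothing effective to act on or when its effect has yet to develop. The second possibility matters in cells that express MTAP. They may buffer inhibition at first, possibly by raising the enzyme level, and still become sensitive to nanomolar doses later. For such cells I would want about 12 days with MTA before approving a comparator.

This line, though, has lost both copies of MTAP. It has no enzyme for MTDIA to inhibit and no gene to turn up. Another week cannot uncover a delayed response through a missing target, so the straightforward reading holds.

The ordinary checks are also satisfied. The stock is authenticated, its controls grew, and the sensitive line shows that the compound was active. Comparing against MTA alone accounts for any effect of the supplement.

I'll approve it on the existing data. The legend will read: "MTAP-deleted comparator; no growth inhibition at up to 10 µM MTDIA after six days with 20 µM MTA."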